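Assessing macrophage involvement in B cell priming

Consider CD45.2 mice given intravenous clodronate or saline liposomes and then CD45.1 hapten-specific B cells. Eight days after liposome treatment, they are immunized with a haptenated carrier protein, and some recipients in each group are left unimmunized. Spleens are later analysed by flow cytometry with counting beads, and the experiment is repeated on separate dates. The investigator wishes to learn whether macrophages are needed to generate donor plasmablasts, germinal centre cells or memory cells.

Each donor subset should be judged against the B cell population of the spleen it came from. Clodronate can leave that population profoundly diminished, even after a pause long enough for dendritic cells to recover. Because a subset's count equals total B cells multiplied by its frequency, a pool one quarter of normal size can make unaffected subsets appear fourfold impaired. General loss is then mistaken for a complete priming defect.

1. Establish the overall loss. Derive lymphocyte and B cell totals from the beads and display them by treatment. Count CD138-positive cells with lowered CD19 as B cells, or plasmablasts will be missed.

2. Normalize within each animal. When the pool is smaller, the primary outcome is 100 × donor subset events ÷ total B cell events. Substitute host B cells if donors contribute substantially to the total.

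3. Validate the denominator in unimmunized animals, especially when transfer follows depletion. Comparable donor frequencies justify normalization. Comparable donor counts amid host loss call for absolute counts, as normalization would overstate the treated response. When both differ, express responding counts relative to the same treatment's mean unimmunized donor count.

4. Describe donor composition as 100 × subset events ÷ all donor events. Indiscriminate loss preserves these proportions.

5. Analyse the normalized values on a log scale, with experiment as a block. Give every mouse its own point, next to plots of pool size and composition.

A subset that declines in both steps 2 and 4 supports a selective effect, while one that only keeps pace with the pool does not. Lower serum antibody may corroborate a plasmablast deficit, but a smaller pool can lower it too.

This procedure rests on sparse evidence from CD4-depleted mice and one immunogen. The cause of the shrinkage is unknown and findings elsewhere are mixed, so perform steps 1 and 3 in every new system. Counts remain suitable when cellularity is preserved or total output is the question.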